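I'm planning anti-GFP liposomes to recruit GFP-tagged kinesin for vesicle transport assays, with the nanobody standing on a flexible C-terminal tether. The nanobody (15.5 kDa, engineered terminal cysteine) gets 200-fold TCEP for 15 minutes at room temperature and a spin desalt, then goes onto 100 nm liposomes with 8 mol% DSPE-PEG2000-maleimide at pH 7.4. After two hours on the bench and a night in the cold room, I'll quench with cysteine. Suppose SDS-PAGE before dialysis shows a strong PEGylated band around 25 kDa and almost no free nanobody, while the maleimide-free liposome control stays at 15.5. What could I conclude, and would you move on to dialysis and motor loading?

The nanobody enters the TCEP step with its engineered cysteine and, presumably, the conserved internal disulfide. That bond is buried and often survives brief reduction at room temperature, but a 200-fold excess could open it, leaving three thiols where you intended one.

Desalting removes most of the TCEP, and any carryover evidently would not have prevented coupling if almost no free protein remains. The nanobody then spends a night beside a dense maleimide surface. Any exposed core cysteines could be trapped there, preventing the disulfide from reforming. Lysines can also react slowly at pH 7.4, and the final quench undoes neither reaction.

What would each product weigh? One DSPE-PEG2000-maleimide adds about 2.9 kDa, giving roughly 18.4 kDa for the intended conjugate, 21.3 for two additions and 24.2 for three. A band near 25 is uncomfortably close to the product with all three cysteines modified.

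Does that establish triple attachment? No, because PEG and lipid alter migration, and a single adduct can run well above its true mass. One clean band argues against random lysine labeling, which should give a ladder, but fits either one or three reacting cysteines. The maleimide-free control rules out a shift caused merely by lipid in the lane, yet it would stay near 15.5 whether or not the disulfide had opened.

You could therefore conclude that maleimide-dependent coupling was efficient, while the number of attachments remains unknown. That matters because a nanobody anchored through its core is unlikely to stand on its tether and may not bind GFP. Dialysis would retain it just the same, and the resulting poor transport could look like a motor problem.

I would hold motor loading for one intact mass measurement on a delipidated aliquot, dialyzing the rest meanwhile. If the main species is near 18.4 kDa, attribute the gel shift to anomalous migration and load the motors. If it carries two or three PEG-lipids, remake the batch under milder conditions, with only a few equivalents of TCEP and a short coupling near pH 6.8.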